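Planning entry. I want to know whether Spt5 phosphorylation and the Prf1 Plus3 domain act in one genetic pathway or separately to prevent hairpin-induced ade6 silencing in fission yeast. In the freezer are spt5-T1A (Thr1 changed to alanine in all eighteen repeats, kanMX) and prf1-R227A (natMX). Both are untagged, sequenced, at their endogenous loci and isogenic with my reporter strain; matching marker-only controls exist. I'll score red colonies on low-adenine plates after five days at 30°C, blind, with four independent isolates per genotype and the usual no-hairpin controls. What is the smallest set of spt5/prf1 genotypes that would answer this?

The natural comparison is wild type, each single mutant and the double, so I need to see whether anything about these alleles makes that insufficient. My main worry is that two partial defects in one pathway can add up and look like separate pathways. R227A may well leave some Plus3 activity. However, T1A removes the phosphoacceptor from all eighteen repeats, so no residual Thr1 phosphorylation is left for R227A to interfere with. Any further effect in that background must be independent of those phosphates. Deleting prf1 would remove its other domains too and answer a different question.

Could the strain construction mislead me? Both alleles are untagged, endogenous and isogenic with the reporter, their different markers let me select the double, and marker-only controls already cover cassette effects. A phosphomimetic would add uncertainty about how well glutamate substitutes for phosphate, without being needed for this comparison.

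Then there is what the colonies inherit. Once established, ade6 silencing can persist through divisions and crosses, so a red founder could make an isolate look unusually prone to silencing. My reporter starts in a background that resists silencing, though, and four independent isolates should expose an occasional jackpot. The no-hairpin plates will reveal redness arising for other reasons.

Finally, the score needs room to move. If a single mutant were already almost entirely red, a similar double would say little, and if neither single nor the double silenced, there would be no interaction to interpret. Both outcomes would be obvious on these same plates, so neither justifies more strains in advance.

I'll use four genotypes: wild type, spt5-T1A, prf1-R227A and the double, which is the only new allele combination. If both singles increase silencing, a double resembling the stronger one below saturation supports a shared pathway, while a clearly stronger double indicates at least partly separate contributions. I'm confident this is the smallest useful set and will go ahead as planned.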